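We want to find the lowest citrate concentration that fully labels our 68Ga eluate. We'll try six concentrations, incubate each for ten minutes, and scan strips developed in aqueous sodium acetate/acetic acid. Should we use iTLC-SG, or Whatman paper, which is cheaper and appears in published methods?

You'll be scoring conversion by what arrives at one position. Anything else arriving there gets credited to the reaction. In DNA replication assays, a band taken for molecules that restarted past damage can include other daughter molecules of equal length, which survive the selecting digest for unknown reasons.

Your intruder would be unreacted gallium. On paper in this buffer it can split between Rf 0.2 and 0.95, the latter exactly where citrate runs. Incomplete reactions would look better than they are, and you could settle on too little citrate.

Choose iTLC-SG, with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL water. Free gallium should stay near 0.1 and product reach 0.9. Experience varies between labs, so before the titration, run eluate alone and require an empty product region.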